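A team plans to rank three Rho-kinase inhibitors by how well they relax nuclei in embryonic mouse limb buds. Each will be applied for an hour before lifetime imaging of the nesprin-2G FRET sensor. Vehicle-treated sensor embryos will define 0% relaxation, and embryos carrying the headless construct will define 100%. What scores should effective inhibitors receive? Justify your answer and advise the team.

A good answer notices that one end of the scale rests on an engineered substitute. If the engineering shifts the reading, the scale contracts or turns over. Similarly, an inactivated blocker of synaptic release can slightly change fly neurons' branching, possibly through residual activity, narrowing the contrast with the active form.

Headless constructs usually have shorter lifetimes than their sensors. In mouse limb buds, however, the nesprin-2G and NEMP1 controls have longer ones, an observation whose cause remains unproven. Relaxation still shortens the sensor's lifetime, moving it away from "100%". Effective inhibitors will therefore score below zero, and the best will rank last.

The team should rank by lifetime shortening against vehicle within the full-length sensor, using embryos as replicates and stretch as a further test of force dependence. They should verify the headless construct's mean, localisation and regional stability, and add donor-only embryos for zero FRET. The fast decay, probably autofluorescence, should be estimated field-wide, fixed in each nuclear fit, and excluded from the reported lifetime.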